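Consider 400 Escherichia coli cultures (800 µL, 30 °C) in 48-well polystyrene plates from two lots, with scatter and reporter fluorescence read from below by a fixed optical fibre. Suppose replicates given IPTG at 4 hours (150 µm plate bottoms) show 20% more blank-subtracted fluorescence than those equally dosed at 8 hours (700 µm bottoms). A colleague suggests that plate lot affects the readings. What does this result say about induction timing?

Reading through a plate with a fixed fibre relies on plates of uniform geometry, so that every culture sits in the same part of the illumination and collection cones. Your bottoms differ by 550 µm, and that difference coincides with induction time. Clear polystyrene absorbs little visible light, but the extra thickness changes the distance to the liquid and the refracted light path. With a fibre working at perhaps a few millimetres, half a millimetre could plausibly change the collected signal by roughly tens of percent. The thicker plates need only collect about 17% less to explain your entire result, although the size and direction depend on the alignment.

Blank subtraction removes additive background but leaves this difference in sensitivity, however many cultures you run. Dividing by scatter is not a dependable repair either, because scatter and fluorescence can respond differently to geometry. Earlier induction could really increase yield by allowing longer expression, but it could also reduce yield by burdening growth, so biology does not settle the matter.

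Your colleague's concern holds, and the 20% does not yet show that induction at 4 hours is better. Read the same fluorescent culture, as a dilution series, in both plate types at the same volume and shaking speed, and use the slopes to correct fluorescence and scatter separately. Any readings from before 4 hours offer a preliminary check, since the cultures should then have been equivalent. Then compare both induction times within the same plates. Only a difference that survives this can be attributed to timing.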